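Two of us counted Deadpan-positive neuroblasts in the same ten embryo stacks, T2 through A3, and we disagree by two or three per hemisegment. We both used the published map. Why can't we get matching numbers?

Most likely you are using different rules for what counts. The map shows where neuroblasts usually sit at a given stage, but it doesn't settle faint or borderline cells. Two or three out of about 30 is unsurprising for a first comparison.

The quickest check is to mark the same five hemisegments independently in Fiji's Cell Counter, overlay the marks, and look only at the disputed cells.

- If they are small or faint, your thresholds differ, which is my best bet when one person always counts higher. Deadpan lingers in newborn ganglion mother cells, so use identical display settings and agree on a minimum nuclear size from clear examples.
- If they lie at the edges, you are drawing different boundaries. Between segments, this gives differences that cancel when you sum neighbours. Use the posterior edge of the Engrailed stripe if you have it, assign cells by their centres, and score midline and peripheral cells separately.
- If they overlap in depth, one of you is merging two nuclei or counting one twice. Step through the slices instead of using a projection, and mark each nucleus at its widest plane.
- If they are large with diffuse staining, they are probably mitotic, since Deadpan disperses when the nuclear envelope breaks down. Check for condensed chromosomes if you have DAPI, and count each dividing neuroblast once.

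Also agree on each embryo's stage, because neuroblasts delaminate in waves through late stage 11 and the wrong map invites you to find cells that aren't there yet. Nor does one map fit every segment: at stage 12, expect about 30 per thoracic hemisegment and 27 per abdominal one, so check that neither of you is counting towards the same total in both. Count what you see first and assign names afterwards.

Write the rules on one page with example images, then test them on fresh hemisegments. Agreement within about one cell, with neither person consistently higher, is a reasonable target. If a gap remains, have one person score everything blind to genotype and the other recount a fifth. Never split controls and mutants between you, as the offset would look like a phenotype.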